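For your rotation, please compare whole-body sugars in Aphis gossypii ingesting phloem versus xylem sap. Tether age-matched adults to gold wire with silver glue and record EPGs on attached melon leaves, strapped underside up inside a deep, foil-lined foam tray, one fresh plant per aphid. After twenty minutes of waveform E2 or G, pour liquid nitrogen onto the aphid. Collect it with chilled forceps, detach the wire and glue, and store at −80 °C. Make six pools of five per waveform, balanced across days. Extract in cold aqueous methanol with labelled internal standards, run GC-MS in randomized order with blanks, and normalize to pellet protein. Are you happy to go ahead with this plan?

Pouring liquid nitrogen does more than stop an aphid's metabolism, so I will start there. It can wash the insect away, but the tether and deep lined tray should keep it recoverable. It also kills the leaf and could alter sap flow elsewhere in the plant, which would matter if plants were reused. Here each aphid gets a fresh one. Cold gas will collect in the tray, but it should disperse while the plant is replaced, well before another aphid reaches sustained feeding.

Next I wonder what comes along with the frozen body. Silver glue contains a binder that could add background peaks, but it is removed before extraction, and any residue should be similar in both groups. Leaf fragments should be avoidable when picking aphids individually, and snapped stylets represent negligible tissue. Honeydew is more likely on phloem feeders, although aphids normally flick it away, and a single adult produces little during such a short bout.

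Tethering is stressful, and an upturned leaf is an unnatural posture, but both groups share these conditions and the small recording current. The foil could short the circuit if the wire touched it, though that would be obvious in the trace. Cold methanol and frozen handling should limit sucrase and trehalase activity. Methanol also precipitates protein, which makes the pellet a sensible denominator, particularly as xylem drinking could change fresh weight.

Finally, phloem feeders will contain sugary sap, and xylem feeders may have gone longer without food. Both belong to a whole-body comparison of these feeding states. They would only mislead if I claimed that twenty minutes of ingestion had caused a change in tissue metabolism.

I am happy to go ahead as planned. I am fairly confident that the handling carries little risk of creating or concealing a sugar difference between the groups.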